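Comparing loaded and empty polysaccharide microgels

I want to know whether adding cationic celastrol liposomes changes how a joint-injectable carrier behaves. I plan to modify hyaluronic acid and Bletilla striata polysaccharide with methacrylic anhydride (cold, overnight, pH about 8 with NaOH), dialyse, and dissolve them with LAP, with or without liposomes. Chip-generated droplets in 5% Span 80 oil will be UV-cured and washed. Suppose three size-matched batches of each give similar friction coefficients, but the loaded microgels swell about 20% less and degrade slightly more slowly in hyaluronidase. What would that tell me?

The comparison depends on whether anything besides loading differs between the two sets of microgels. Methacrylation could alter the polysaccharides, but cold conditions near pH 8 esterify hydroxyl groups while leaving the sugar rings intact. Brief alkaline excursions during NaOH addition might shorten some chains, although substantial damage requires harsher conditions. Both formulations also use the same modified polymers, so such damage would not explain a difference between them.

Loading could also interfere with curing, because celastrol absorbs some of the light used by LAP and can intercept radicals, while liposomes scatter light. If this dominated, however, the looser network should swell more and degrade faster. Both observations run the other way, so any loss of cure is outweighed by other effects.

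Those effects are readily explained. Cationic liposomes bind hyaluronate carboxylates, adding physical junctions and reducing the counterion pressure that draws in water. A less swollen network, partly covered by lipid, is then less accessible to hyaluronidase. One qualification is that swelling expressed per dry mass falls simply because lipid adds weight. Liposomes would need to make up roughly a fifth of the dry mass to explain the whole change, which can be checked against the formulation or by comparing droplet and equilibrium diameters in physiological saline.

The results would therefore indicate that loading modestly reduces swelling and slightly slows enzymatic breakdown, with no detectable change in friction under the conditions tested. Electrostatic association is the likeliest explanation, and the carrier's measured behaviour is otherwise largely preserved. The effect belongs to the celastrol liposomes as a whole, so a drug-free liposome group would be needed only to separate the contributions of drug and lipid.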